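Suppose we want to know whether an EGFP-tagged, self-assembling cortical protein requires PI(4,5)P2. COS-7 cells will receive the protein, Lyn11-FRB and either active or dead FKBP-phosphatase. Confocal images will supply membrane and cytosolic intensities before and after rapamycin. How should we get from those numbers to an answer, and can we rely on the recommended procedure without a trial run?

The usual approach divides each trace by its starting value and compares active with dead enzyme, which conceals any loss caused by the anchor. Such a loss occurs for at least one oligomerizing protein in COS-7 cells.

Define localization from mean membrane and cytosolic intensities as L = 100 × M/(M + C). Call it A for the protein alone and B with the anchor. Both enzyme groups carry the anchor, and normalization turns B into 100%, so A never enters the analysis. Even a cytosolic protein scores some floor F, so complete release leaves about 100 × F/B. The nearer B lies to F, the smaller the visible fall. The steps follow from this.

1. Most importantly, measure A and B before rapamycin and compare them unnormalized. Match expression, total DNA and time after transfection.
2. Measure F with free EGFP. Put lipid reporters in separate wells, since they too can lower localization.
3. If B matches A and is well above F, read the experiment as testing retention over minutes. A negative leaves recruitment and assembly open.
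4. If B is lower, treat a negative as inconclusive. Try less anchor or another tether.
5. Check weak or negative responses without the anchor. Express constitutively active 5-phosphatase IV for 14 hours, against inactive enzyme and protein alone. Verify that a PI(4,5)P2 reporter leaves and a phosphatidylserine reporter remains. Loss specific to active enzyme supports direct or indirect dependence. It cannot prove that the anchor masked a response, because enzyme and timing also change.

The arithmetic needs no trial, and step 5 is a workable test with its controls included. Whether your protein is affected must be measured. Neither change in step 4 is an established fix, so adopt one only after seeing the baseline recover and rapamycin still release the PI(4,5)P2 reporter. Schedule the comparison of A and B first.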